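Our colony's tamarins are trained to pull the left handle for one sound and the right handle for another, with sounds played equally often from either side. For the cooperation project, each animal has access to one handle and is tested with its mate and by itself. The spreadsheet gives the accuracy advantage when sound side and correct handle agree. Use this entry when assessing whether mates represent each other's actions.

Nothing in this training rewards holding still.

1. Tabulate each animal's pull rates for its own sound and the other sound. Pulling every time gives 50% on compatible and incompatible trials alike, guaranteeing a meaningless solo zero.
2. If both rates approach one, teach go/no-go with central sounds, rewarding correct pulls and progressively longer pauses, because the control requires selective withholding.
3. Retest every condition, confirming that withholding persists. The apparently social advantage may now appear without the mate. Labs disagree in their findings, so check this in our colony.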